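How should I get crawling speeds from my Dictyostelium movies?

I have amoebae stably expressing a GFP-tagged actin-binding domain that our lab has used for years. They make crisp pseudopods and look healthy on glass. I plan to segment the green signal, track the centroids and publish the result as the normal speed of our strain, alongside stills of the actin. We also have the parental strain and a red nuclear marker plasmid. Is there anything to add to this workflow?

Every cell you plan to measure contains a probe bound to the machinery that moves it. Your movies cannot reveal what speed those cells would have without it, so the essential addition is a control lacking the probe.

Healthy looks and years of use cannot replace that control. In fly pupal fat body cells under Lsp2-Gal4, Utrophin-GFP slows migration and visibly distorts actin, but GMA-GFP, which has a record of use there, changes speed without those distortions. LifeAct-GFP is the right choice in those cells because it has no significant effect on speed. That ranking covers one cell type and particular transgenes, so you need your own answer for amoebae.

1. Put the red nuclear marker into both the parent and the GFP line, using the same construct.
2. Prepare them side by side, matching developmental state, density, buffer, surface and temperature. Repeat with independent cultures on several days.
3. Film with identical illumination and frame intervals. Sparse frames miss turns and lower the apparent speed, so do not mix in old movies sampled differently.
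4. Track only the nuclei in both lines. Apply one minimum track duration suited to amoebae, and correct tracking mistakes.
5. Take each speed as total path length over elapsed time, and average within each culture.
6. Compute fractional bias = (mean GFP line speed / mean parental speed) − 1. Build its confidence interval with cultures as the replicates.
7. Compare that interval with the smallest difference you care about. A wide interval that includes zero does not show that the probe is harmless.
8. Separately, examine fast confocal movies for persistent bundles or an unusually static cortex.

Keep the probe if both speed and actin behaviour are acceptable. Otherwise, try lower expression or another probe and repeat the comparison. Until then, describe your values as speeds of probe-expressing amoebae.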